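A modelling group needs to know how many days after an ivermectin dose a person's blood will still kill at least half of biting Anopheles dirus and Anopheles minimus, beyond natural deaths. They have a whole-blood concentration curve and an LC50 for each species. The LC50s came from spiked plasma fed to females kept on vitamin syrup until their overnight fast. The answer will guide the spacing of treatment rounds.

During exponential decline, concentration follows C(t) = C0 × 2^(−t/T), where T is the half-life. Setting C(t) equal to the LC50 gives:

duration = T × log2(C0 / LC50).

Every twofold error in the LC50 therefore moves the answer by one half-life.

Now consider how those inputs arose. Biting mosquitoes drink whole blood. Plasma is less lethal than blood to An. dirus, which shortens its predicted window, but more lethal to An. minimus, which lengthens its window. No common multiplier fixes both. Prolonged vitamins can also inflate the An. dirus LC50 by roughly two-thirds, removing most of a half-life.

The inputs must therefore be remeasured:

1. Supply 5% multivitamin syrup with 5% sucrose for just 48 hours after emergence, followed by 10% sucrose.
2. At 5–7 days old, after 16–20 hours on water, feed graded concentrations in fresh whole blood.
3. Score engorged females for ten days on 10% sucrose.
4. Fit mortality = b + (1 − b) × C^h / (LC50^h + C^h), with baseline b and slope h, and recalculate each duration.

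Support for this diet is limited, so check its LC50 against sucrose-only cohort mates.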